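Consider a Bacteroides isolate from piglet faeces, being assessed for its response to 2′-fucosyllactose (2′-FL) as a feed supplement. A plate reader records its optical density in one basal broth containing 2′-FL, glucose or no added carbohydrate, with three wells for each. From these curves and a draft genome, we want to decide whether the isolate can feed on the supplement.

Let A be the area under a 48-hour curve. Background nutrients support growth too, so the sugar's contribution in medium m is:

ΔA(m) = A(2′-FL, m) − A(no sugar, m).

This difference is positive only if the cell has the necessary machinery, that machinery operates in m, and consumption adds biomass. Zero cannot identify which condition failed. Replication keeps m fixed, and glucose bypasses the machinery, so neither resolves it.

The second condition requires us to vary m. Add yeast-Casitone, where clostridia can consume 2′-FL despite appearing negative in Reinforced Clostridial Medium. Support beyond one species is lacking, so this is a test for Bacteroides, with no outcome guaranteed.

The third requires measuring consumption directly. Compare spent and uninoculated broth by thin-layer chromatography, and compare acids with the no-sugar culture. Depletion plus extra growth or acid in any medium establishes use.

The first requires that enzyme and sugar meet. An intact GH95 fucosidase must be secreted or supplied by a fucosyllactose transporter. Check both before adding further media, because with neither, the gene gives little reason to suspect the broth.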